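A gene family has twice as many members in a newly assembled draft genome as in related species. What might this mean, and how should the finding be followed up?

Suspect an assembly or annotation artefact first, since a neat doubling often means that both haplotypes were assembled separately. Check in this order:

1. Map the reads back. Half the usual depth or less across the copies, with unusually few heterozygous SNPs, indicates retained haplotypes, because reads map to their own allele. Many duplicated BUSCOs support this, but broken copies may score as fragmented or missing. Run purge_dups and recount. If the draft is a fragmented short-read assembly with about 1% heterozygosity or more, also reassemble with other k-mer settings and see whether the count holds.
2. Align the proteins to full-length homologues. Merge split models, and exclude extra isoforms, pseudogenes and transposon matches.
3. Search all the genomes identically, for example with miniprot, because the relatives may be underannotated.
4. Build a gene tree and examine synteny. Tandem clusters suggest local duplication, while duplicated blocks throughout the genome suggest polyploidy.

Intact copies with normal depth and heterozygosity and distinct flanks support a real expansion. Confirm a few with long reads or junction PCR, then test the expansion with CAFE before proposing adaptation.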